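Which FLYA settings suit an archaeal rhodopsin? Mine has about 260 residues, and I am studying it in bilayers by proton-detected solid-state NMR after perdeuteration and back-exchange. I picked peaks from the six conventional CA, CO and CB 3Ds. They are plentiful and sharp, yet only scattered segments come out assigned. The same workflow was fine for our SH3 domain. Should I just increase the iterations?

Best answer: Your data are probably ambiguous, which extra iterations cannot fix. In a chain that long, amides coincide and carbon matches multiply, so coverage of around a quarter is unsurprising.

Supplement the six with one full pair, and budget for it upfront next time. Choose (H)COCANH plus (H)(CO)CACONH, sensitivity permitting, to tie CO to CA in 4D. Alternatively, use (H)N(CA)(CO)NH plus (H)N(CO)(CA)NH to read neighboring nitrogens in 3D. Either might double your assignments, with diminishing returns afterward. Support for that figure is slim, so run FLYA both ways and inspect the resulting stretches.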